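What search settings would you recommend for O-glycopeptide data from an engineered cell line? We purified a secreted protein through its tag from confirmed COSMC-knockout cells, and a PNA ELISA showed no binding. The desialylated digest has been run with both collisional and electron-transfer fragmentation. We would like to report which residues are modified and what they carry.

Minor core 1 can outlast COSMC loss and show up in spectra even when PNA detects nothing. Your knockout targets the synthase's chaperone, and looking solely for Tn would miss whatever still gets extended. Specify two variable Ser/Thr additions, HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da), and let them coexist and fill all sites. This finding is inconsistent across laboratories, so test your candidates for an added 162.0528 Da, the m/z 366.140 fragment and electron-transfer localization. To eliminate core 1, knock out C1GALT1 itself and confirm the resulting protein's glycans.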